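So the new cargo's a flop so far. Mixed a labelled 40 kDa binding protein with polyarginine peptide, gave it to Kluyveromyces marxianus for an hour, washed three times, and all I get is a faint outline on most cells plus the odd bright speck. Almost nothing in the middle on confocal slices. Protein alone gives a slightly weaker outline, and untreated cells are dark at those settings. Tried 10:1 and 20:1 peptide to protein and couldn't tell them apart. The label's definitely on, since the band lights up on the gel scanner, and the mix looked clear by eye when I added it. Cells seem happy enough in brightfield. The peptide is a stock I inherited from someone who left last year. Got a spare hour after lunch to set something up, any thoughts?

My best bet is that the protein is sticking to the wall and the peptide is doing little, either because the inherited stock is poor or because it doesn't bind this cargo. Polyarginine complexes best with negatively charged proteins, so check your protein's pI.

After lunch, set up the new cargo and one that has worked before, if you have one, each alone, with the old peptide and with fresh or borrowed peptide at 20:1. Try about 1 µM protein, premix for 20 minutes, and add to washed early-log cells (OD600 below 1) in 10 mM MES at pH 6 without added salt, since salt and medium weaken binding. Spin a spare aliquot of each mix hard for ten minutes, as lost supernatant fluorescence reveals aggregation you can't see.

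If only fresh peptide works, replace the stock. If only the familiar cargo enters, suspect poor complexing and try a pH above the new protein's pI, where practical. If the mix pellets, lower the concentrations. If nothing enters, vary the buffer and harvest density, or try the peptide reagent Xfect. It carries much larger proteins into Saccharomyces cerevisiae and Candida utilis about as well with the wall on as off, so size alone is no reason to strip it. That may not hold for polyarginine in K. marxianus, so if those changes fail, try spheroplasts to see whether the wall is the barrier.

Add a viability dye when imaging, since dead cells can look like successful delivery. Fluorescein also dims in acidic compartments, so switch labels if that's yours. Should mixing keep failing, I'd attach the peptide covalently or make a fusion.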